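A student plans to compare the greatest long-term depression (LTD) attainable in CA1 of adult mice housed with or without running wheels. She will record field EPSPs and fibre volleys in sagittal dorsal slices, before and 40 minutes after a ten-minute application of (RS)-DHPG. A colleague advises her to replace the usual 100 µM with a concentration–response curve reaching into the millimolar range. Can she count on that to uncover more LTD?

**1. What is the advice known to achieve?**

It reveals about twice the usual LTD in sagittal dorsal and horizontal ventral slices from young adult male rats, measured at 40 minutes with CA3 removed and GABA-A and NMDA receptors blocked. There, 100 µM gives only about half the maximum, so a group difference could reflect either capacity or drug sensitivity. She cannot assume the same gain in mice. She should first interleave a few slices at 100 µM and 1 mM, keeping 100 µM if LTD is similar and building the curve if 1 mM gives clearly more.

**2. How should she run that comparison?**

She should match dorsoventral origin and cutting method throughout. For 1 mM, she dissolves about 3.7 mg of DHPG freshly in 20 mL of saline and checks the pH, since a 10 mM stock in water would dilute the saline by a tenth. Before treatment and 40 minutes afterwards, she stimulates at one to ten times threshold and plots EPSP slope against volley amplitude. Then LTD (%) = 100 × (1 − gradient after / gradient before).

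To check for fibre damage and off-target action, she confirms that volleys remain stable and that mGlu1 and mGlu5 antagonists together prevent the depression. If either control fails at 1 mM, she retests at 300 µM.

**3. If 1 mM gives more LTD and passes both controls, what follows?**

One high concentration cannot demonstrate a plateau. In each housing group, she should give separate slices no drug, 10, 30, 100, 300, 1,000 or 3,000 µM, extending the controls to the top concentration. After confirming that the highest two agree, she should fit variable-slope curves and compare the maxima for capacity, then the EC50s for sensitivity.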